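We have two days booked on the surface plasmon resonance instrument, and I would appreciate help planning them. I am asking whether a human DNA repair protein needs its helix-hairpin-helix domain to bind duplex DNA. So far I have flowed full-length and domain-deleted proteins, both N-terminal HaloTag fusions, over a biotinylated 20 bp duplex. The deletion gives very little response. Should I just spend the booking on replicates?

Replicates would faithfully repeat any bias in the constructs. HaloTag could be shielding a secondary DNA-binding surface. Full-length protein would compensate through the domain you are studying, whereas the deletion would have nothing to fall back on. Use the time this way instead.

Before the booking, cleave both fusions and clean out the tag, protease and residual fusion. If they cannot be cleaved, prepare a C-terminally tagged pair.

Immobilize 20, 40 and 60 bp duplexes of similar GC content at low density, retaining a blank reference surface. The longer molecules allow contacts that your present one may miss, and this alone can invert the comparison.

Run concentration series of the original and new pairs in one buffer. Fit affinities, since raw response also depends on protein mass. On each surface, take the deletion-to-full-length KD ratio, then divide the tagged ratio by the untagged one. A value different from one beyond replicate error shows that the tag distorts the comparison.

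Base your conclusion on the untagged proteins where available. The domain is necessary only if no tag arrangement or DNA length restores binding.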